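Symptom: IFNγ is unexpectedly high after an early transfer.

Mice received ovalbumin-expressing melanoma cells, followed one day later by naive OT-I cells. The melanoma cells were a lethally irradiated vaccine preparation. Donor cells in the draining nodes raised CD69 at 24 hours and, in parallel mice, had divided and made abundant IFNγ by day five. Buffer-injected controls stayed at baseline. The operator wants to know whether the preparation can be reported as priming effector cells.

Assessment: Yes, it can. A next-day transfer misleads when it stands in for priming by an established tumor. Small melanoma nodules in lung can activate CD8 cells in tumor-free nodes while inducing little IFNγ, whether or not the nodules keep growing. In that setting, the good response just after seeding is probably an injection artifact, possibly driven by dying cells, and later transfers are needed to expose it. Reports differ on this, so anyone studying live nodules should compare day 1 and day 7 transfers in their own system.

Here the inoculum is an irradiated vaccine. The response to injected, dying cells is exactly what the experiment is meant to measure, and there is no established tumor for it to misrepresent.

Action: Keep the schedule. Gate on live donor CD8 cells, set the IFNγ gate with wells lacking peptide, and compare both the frequency and number of producers with the buffer controls. Report that the preparation primes IFNγ-producing cells, stating the dose, route and timing. No invasion time course is needed.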